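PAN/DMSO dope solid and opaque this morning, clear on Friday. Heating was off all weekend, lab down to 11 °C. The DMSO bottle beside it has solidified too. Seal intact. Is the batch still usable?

Very likely, yes. DMSO freezes at about 18.5 °C, so the dope has almost certainly frozen like the bottle beside it, and the intact seal makes water uptake unlikely.

1. Warm it, still sealed, at 40 to 50 °C for a few hours. Opening it cold invites moisture in.
2. Roll or stir slowly until uniform, because freezing leaves polymer-rich pockets.
3. Let the bubbles clear, and use it if it is as transparent and flows as smoothly as on Friday.

If haze or lumps remain, the PAN has probably gelled a little, so mix at 60 °C for another few hours. Remake it only if that fails. Thaw the DMSO bottle completely before using it too, and keep both above 20 °C from now on.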